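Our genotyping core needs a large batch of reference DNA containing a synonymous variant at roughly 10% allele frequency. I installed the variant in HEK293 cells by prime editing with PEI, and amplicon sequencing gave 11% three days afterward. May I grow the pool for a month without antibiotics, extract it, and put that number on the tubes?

Label the tubes from sequencing of the final harvest, and expect less than 11%. Edited cells tend to be outgrown after day three, probably from transfection injury, even with an innocuous variant. The loss is poorly characterized, so sequence every third day. To check fitness, sort single cells, genotype the recovered clones, and track a 1:1 edited and unedited mixture. To retain more, transfect more gently or select for an integrated editor. Express it from CAG, because integrated CMV can work badly, and investigate editor levels before replacing a seemingly weak guide.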